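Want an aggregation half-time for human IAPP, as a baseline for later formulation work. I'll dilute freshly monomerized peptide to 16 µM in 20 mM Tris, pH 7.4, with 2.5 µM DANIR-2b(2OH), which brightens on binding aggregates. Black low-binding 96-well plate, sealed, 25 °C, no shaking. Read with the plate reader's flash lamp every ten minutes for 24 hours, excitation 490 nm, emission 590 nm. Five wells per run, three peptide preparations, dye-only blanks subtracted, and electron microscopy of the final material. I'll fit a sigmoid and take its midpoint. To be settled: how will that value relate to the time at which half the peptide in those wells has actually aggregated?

The dye is dim in water and brightens when binding to an aggregate restricts its motion and shields it from solvent. Binding is generally fast compared with assembly over hours, so each reading reflects the binding sites present at that moment. As long as sites accumulate in proportion to aggregated peptide and enough free dye remains, fluorescence tracks aggregate mass.

The thing to weigh is whether the dye could run out before aggregation finishes, which would flatten the curve early and bring its midpoint forward. There is one dye molecule for every 6.4 peptides, so exhausting it would require both tight binding and sites denser than that. Amyloid dyes usually bind along grooves spanning several stacked peptides, with roughly one site per several to tens of peptides. Severe depletion is therefore unlikely. The steepness of the transition also limits the effect: even if the signal reached halfway when only 35% of the material had converted, a logistic curve's midpoint would be early by only about a seventh of the 10–90% rise time. That is small beside a half-time that includes the lag phase, and probably within the variation between preparations.

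The fitted midpoint should therefore be a good estimate of when half the peptide in those wells has aggregated. Strictly, it marks half of the final conversion, but human IAPP at 16 µM is well above its equilibrium solubility at this pH, so little should remain soluble and the two times nearly coincide.

Fit each blank-subtracted well separately, using traces with a clear baseline and plateau, and extend the run if any are still rising at 24 hours. Count time from peptide dilution. Average the five midpoints within each preparation, then report the mean and standard deviation of the three preparations. With microscopy confirming fibrils, that is the baseline half-time for the formulation work.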